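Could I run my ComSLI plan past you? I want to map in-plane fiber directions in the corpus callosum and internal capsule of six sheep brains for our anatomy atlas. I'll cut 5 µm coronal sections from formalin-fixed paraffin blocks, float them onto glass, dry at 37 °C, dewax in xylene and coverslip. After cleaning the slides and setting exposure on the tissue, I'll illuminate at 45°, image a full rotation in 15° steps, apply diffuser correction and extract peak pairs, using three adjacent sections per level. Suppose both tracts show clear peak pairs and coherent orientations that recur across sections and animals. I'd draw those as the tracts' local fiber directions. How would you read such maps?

Paraffin processing strips much of the lipid from myelin, so I first ask whether enough signal will remain. That would be a serious concern for a birefringence method, but ComSLI relies on scattering from aligned structures, and the protein framework of the fibers survives. Mounting medium could weaken the contrast, although clear peak pairs would show that enough is left. Steps of 15° should sample these broad peaks adequately, while cleaning and diffuser correction address dirt and uneven lighting.

Could the maps repeat beautifully and still be wrong? Sectioning is my best candidate, because knife scores or chatter also scatter directionally, escape diffuser correction and could recur in similarly mounted blocks. However, they would give straight, nearly uniform directions running across gray and white matter alike. The callosum arches across the midline while the internal capsule descends obliquely, mirrored between hemispheres. Cutting marks are very unlikely to imitate that arrangement, and would be conspicuous in the maps you already plan to make. Wrinkles from flotation should vary between sections, and mild compression would shift angles modestly without inventing a tract.

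I also consider fibers that leave the coronal plane, particularly in parts of the internal capsule. Steep fibers tend to give merged or poorly defined peaks, so clear pairs suggest a usable in-plane component, which is all you aim to map. The scattering peaks lie perpendicular to the fibers, but standard peak-pair extraction accounts for that.

I see little risk that these effects would overturn the result you describe, and I am fairly confident in your interpretation. I would read the maps as the local fiber directions of both tracts within the coronal section plane, and go ahead with drawing them for the atlas as planned.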